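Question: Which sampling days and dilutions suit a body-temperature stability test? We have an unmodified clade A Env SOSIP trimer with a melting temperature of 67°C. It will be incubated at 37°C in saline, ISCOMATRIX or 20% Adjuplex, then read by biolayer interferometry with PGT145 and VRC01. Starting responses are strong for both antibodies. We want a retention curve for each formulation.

The usual plan samples on days three, five and seven, assuming that PGT145 binding fades gradually while VRC01 binding persists. In Adjuplex, that plan may record only background. This carbomer-lecithin adjuvant can abolish apex and CD4-binding-site signals together by day three, despite a high melting temperature. ISCOMATRIX should leave about half after a week, and saline most.

Remedy:

1. Sample Adjuplex at 0, 2, 6, 12, 24, 48 and 72 hours. Follow the other arms for seven days.
2. Dilute late samples as little as practical, and include adjuvant blanks.
3. Express each antibody's response as a percentage of its own untreated starting response, within the linear range. Dividing PGT145 by VRC01 hides their shared decline.
4. Report an open-form antibody's response directly, and run native gels. That antibody can stay negative while the trimer disappears.
5. Include glutaraldehyde-fixed trimer. If it keeps binding, simple assay interference is unlikely.

Only a few trimers support these timings, so adjust them after your first run.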